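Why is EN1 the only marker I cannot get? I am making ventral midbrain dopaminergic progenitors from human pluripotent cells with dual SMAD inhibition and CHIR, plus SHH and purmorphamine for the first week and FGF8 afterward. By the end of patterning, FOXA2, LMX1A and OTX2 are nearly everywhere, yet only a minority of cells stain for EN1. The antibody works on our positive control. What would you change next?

Try keeping purmorphamine in until patterning ends. FOXA2 spreads before Hedgehog stimulation has finished its job, so stopping after a week can limit EN1 even with suitable WNT and FGF8 settings. Continuing can raise the EN1 fraction markedly while your other three percentages stay flat.

The evidence is limited, so compare both durations in at least three differentiations, changing nothing else and harvesting on the same day. Pick the schedule that consistently gives more EN1/LMX1A double-positive cells among all nuclei, provided FOXA2 and OTX2 persist and GBX2 and KROX20 remain low.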